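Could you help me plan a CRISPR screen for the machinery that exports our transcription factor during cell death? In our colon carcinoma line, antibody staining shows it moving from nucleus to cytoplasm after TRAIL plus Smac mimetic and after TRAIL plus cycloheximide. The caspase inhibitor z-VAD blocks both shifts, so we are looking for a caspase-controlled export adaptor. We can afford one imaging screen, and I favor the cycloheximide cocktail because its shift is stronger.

First establish which cocktail, if either, releases your factor selectively. The stronger shift could be entirely nonspecific, in which case your screen would mostly recover genes needed for dying. The z-VAD result cannot settle this, because preventing death could also prevent general leakage.

1. Choose a paralog with similar size and resting nuclear localization. If it is likely to share the regulation, use an unrelated soluble nuclear protein. Avoid histones and lamins, which can stay behind in leaky nuclei.

2. Stain both proteins in your screening line, untreated and under each cocktail. Match the labeling method and sampling times, and include times before cells rupture.

3. Subtract background and calculate C/(C+N) for each protein, where C and N are integrated cytoplasmic and nuclear intensities. Judge shifts against variation among untreated replicates, then confirm them by fractionating the endogenous proteins.

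4. Decide separately for each cocktail. If your factor moves alone, release is selective relative to the comparator. If both move, release is not specific to your factor, although calling it leakage would take a direct test with an inert nuclear reporter.

5. For a selective cocktail, try each ingredient alone, then check the implicated pathway with inhibitors and genetics. You may find a simpler trigger for the screen.

6. Test whether the factor matters for death by depleting it under each cocktail and rescuing with a cytoplasm-restricted mutant. Even nonspecifically released protein can have a function.

Spend your screen on a selective condition, even if its shift is smaller. Keep the comparator in a second channel, and prioritize knockouts that retain your factor without disturbing the comparator. One comparator is limited evidence, so check leading hits against another. If neither cocktail is selective, postpone the screen, because you do not yet have evidence for a dedicated adaptor.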